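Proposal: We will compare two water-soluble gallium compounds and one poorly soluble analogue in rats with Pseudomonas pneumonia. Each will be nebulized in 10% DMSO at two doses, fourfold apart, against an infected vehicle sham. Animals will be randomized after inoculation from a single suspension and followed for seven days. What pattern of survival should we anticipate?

Review: Uneven inoculation is the obvious worry, but randomizing after infection keeps it from systematically favouring any arm. I am more concerned about an ingredient assumed to drop out because everyone receives it. If its influence varies with the treatment or its amount, it stays in the comparison, unseen by a control that receives no treatment.

Here that ingredient is DMSO, and a disappointing top dose could be blamed on gallium when the mixture is responsible. In infected mice, 10% DMSO appears to abolish most or all of the high-dose benefit of soluble silver complexes, so that survival falls as dose rises. The cause is unknown, so for gallium in rats this is only a suspicion, but you cannot count on a rising curve.

Please move the soluble pair into sterile water, and give the analogue the least DMSO that holds its top dose. Run a concurrent infected sham for each vehicle. Add bridging arms with the soluble pair in that DMSO vehicle at both doses. If their benefit over the matching sham differs by vehicle, rank compounds only within a vehicle.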